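What else does your inhibitor do? Mirin is used to prevent degradation of reversed replication forks, structures formed when DNA copying stalls. Extra forks seen with it are counted as rescued. However, it also suppresses the gaps left by another restart route, and possibly steers more forks into reversal.

Clodronate liposomes are injected into a mouse's abdomen to eliminate local macrophages. They also reach the blood and remove most liver macrophages, so an outcome may be pinned on the wrong population. In both cases, two effects are reported under one name. Our cytometry users should consider this when making requests like the following.

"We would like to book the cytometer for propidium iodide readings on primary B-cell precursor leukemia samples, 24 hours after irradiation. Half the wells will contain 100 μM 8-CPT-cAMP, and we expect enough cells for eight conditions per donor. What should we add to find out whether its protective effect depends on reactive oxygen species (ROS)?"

This request also relies on one intervention to isolate one cause, while the readout pools all its consequences. The scavenger stands where mirin and clodronate stood. Our instrument cannot distinguish a cell that lost protection from one killed by the drug mixture, so toxicity would be reported as ROS dependence.

Avoid N-acetylcysteine. Together with 8-CPT-cAMP it drives these leukemia cells into apoptosis without irradiation, apparently regardless of scavenging. Use 100 μM ascorbate for an hour before the agonist, and verify ROS suppression in an aliquot. Spend your eight conditions on vehicle, agonist, ascorbate and both, each irradiated and unirradiated. Examine the unirradiated combination first, and change the scavenger if it kills clearly more than either component.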